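Two weeks after BK virus infects cultured urinary tract lining, viral proteins can be everywhere while the defensive APOBEC3 enzymes are barely detectable. Fix the tissue then and you would report no induction. Yet the enzymes appear by three weeks, possibly because the interferon signal that summons them comes late.

Now take brain tumour cells grown as floating spheres. In serum they flatten, with or without a gene that keeps them stem-like, so the gene seems unimportant. Only weeks later do rare cells that retain it rebuild spheres. In both cases, two groups look alike because the event that separates them is still to come.

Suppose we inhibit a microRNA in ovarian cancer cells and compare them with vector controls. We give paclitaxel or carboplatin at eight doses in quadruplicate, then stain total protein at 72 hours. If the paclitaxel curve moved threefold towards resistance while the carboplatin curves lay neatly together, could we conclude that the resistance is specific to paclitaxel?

Again we have one inspection and an apparent match. Paclitaxel reassures us as the viral proteins did, by showing that something else has happened on time. And as with the spheres, we may be waiting on the controls, although here we are waiting for them to die. Carboplatin probably leaves doomed cells attached and stainable for days, which would shrink the apparent advantage of resistant ones.

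So we couldn't claim specificity. Carboplatin resistance can be invisible at 72 hours and over tenfold at 120, at least in one cell model. Neither the paclitaxel shift nor agreeing quadruplicates validates the timing. Run both exposures in three independent experiments, with extra low doses and cells sparse enough to keep growing. Until then, write that no carboplatin difference was detected after 72 hours and that longer exposures were not tested.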